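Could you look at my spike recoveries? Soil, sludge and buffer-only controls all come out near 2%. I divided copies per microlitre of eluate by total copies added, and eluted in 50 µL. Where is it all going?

It probably isn't going anywhere, because your calculation is missing the elution volume. You divided the copies in one microlitre by the copies added to the whole extraction. One microlitre is a fiftieth of your eluate, so even perfect recovery would read as 2%. Multiply by 50 and you are at about 100%.

Percent recovery is copies per microlitre of eluate, times the elution volume, divided by total copies added, times 100. For example, if you added 1,000,000 copies and measured 20,000 per microlitre, you recovered 1,000,000. Getting the same figure from soil, sludge and buffer fits this explanation, since losses to the matrix would normally differ between them.

Complete recovery from soil and sludge is better than most extractions manage, so check the remaining arithmetic before reporting it. Make sure your figure really is per microlitre of eluate rather than per reaction. If you loaded 2 µL of template and haven't divided by two, your recovery is actually 50%. Any dilution before qPCR also needs multiplying back in.

Then put the same amount of spike straight into 50 µL of elution buffer and run it beside the extracts. Using that as your 100% reference cancels errors in the stock concentration and most of those in the standard curve. Include unspiked soil and sludge extracts too, to confirm that native DNA isn't contributing to the signal.

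What the number means depends on when and how you added the spike. Naked DNA tests purification losses but says nothing about lysis, and if added after the lysate was cleared, it also misses most adsorption to particles. To cover the whole extraction, add whole cells before bead beating.

There's no need to re-extract or change the protocol. If the same spreadsheet calculates copies per gram for your real targets, check that it includes the 50 µL there as well.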